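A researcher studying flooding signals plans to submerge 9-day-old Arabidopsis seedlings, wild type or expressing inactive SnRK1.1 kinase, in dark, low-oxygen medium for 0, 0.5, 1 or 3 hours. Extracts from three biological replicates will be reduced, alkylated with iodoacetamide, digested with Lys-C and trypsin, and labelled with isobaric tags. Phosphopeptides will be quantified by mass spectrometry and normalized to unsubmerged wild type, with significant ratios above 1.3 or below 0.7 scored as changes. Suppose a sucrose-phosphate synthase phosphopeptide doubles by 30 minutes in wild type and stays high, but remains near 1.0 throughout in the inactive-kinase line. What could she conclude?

A phosphopeptide signal reflects both how much protein is present and what fraction is phosphorylated, so I first wonder whether the seedlings simply made more sucrose-phosphate synthase. To explain this result, the pool of a large, established metabolic enzyme would have to double within 30 minutes. That would be happening in darkness and low oxygen, when ATP is scarce and most translation is being suppressed, and this enzyme is not one of the classic anaerobic proteins favoured then. Phosphorylation can easily double in minutes. Degradation masking a rise in the inactive-kinase line is similarly strained, since half the protein would have to vanish just as quickly and then keep cancelling the rise at every time point. Unmodified peptides from the enzyme could confirm its abundance, but I don't expect them to change the reading.

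Next I ask whether the inactive-kinase line could be flat because it starts from a very different state, with little enzyme or an already elevated signal. All ratios are relative to unsubmerged wild type, so a value near 1.0 at time zero tells me that the lines start with similar amounts of this phosphopeptide. What is missing is the response. The remaining basal signal is unsurprising, because endogenous SnRK1 or other kinases could maintain it. Isobaric ratio compression could shrink a small response, but it acts on both genotypes and would not create this contrast.

I think she can conclude that submergence causes a rapid, sustained increase in phosphorylation at this site, roughly twofold as measured, and that the increase depends on SnRK1 activity. That fits the known ability of SnRK1 to phosphorylate and inhibit sucrose-phosphate synthase, curbing sucrose synthesis when energy is short. The site is a strong candidate for direct phosphorylation by SnRK1.1, especially if it matches the recognition motif, although showing directness or reduced enzyme activity would take the corresponding assays.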